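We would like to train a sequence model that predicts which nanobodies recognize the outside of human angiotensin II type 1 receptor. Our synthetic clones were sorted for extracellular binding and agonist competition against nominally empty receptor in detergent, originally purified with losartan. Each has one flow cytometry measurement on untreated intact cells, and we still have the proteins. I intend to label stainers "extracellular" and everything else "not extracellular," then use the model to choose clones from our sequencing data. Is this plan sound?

Your specific positives are sound, but the negative labels need repair before you train anything. This type of selection produces extracellular binders that stain cells only in the presence of a particular antagonist. They can outnumber the clones that stain untreated cells, so your model could learn to reject much of what you want. A held-out test set would carry the same errors and would not warn you.

Rebuild the labels as follows.

1. Retest each negative clone under five conditions: no ligand, the losartan used for purification, two additional antagonists and angiotensin II. Do not swap losartan for a relative, as a single functional group can decide binding. Do not use losartan alone either, because the required drug may have played no part in purification or sorting.
2. Prepare receptor-negative cells with each ligand, and run a known binder alongside.
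3. Incubate cells with 10 µM ligand in 50 µL at 4 °C for 30 minutes.
4. Bring the volume to 100 µL with nanobody at a final 250 nM, and stain for an hour.
5. Include 5 µM ligand in the washes and resuspension buffer, then analyze the receptor-expressing gate.
6. Label a clone extracellular if it exceeds its matched control convincingly in any condition. Record which ligand worked, and titrate with and without it.
7. For persistent negatives, verify ligand saturation and staining by the known binder. You can then try higher concentrations, bivalent constructs or permeabilization, with no guarantee of an answer.

Your original measurements would be the right labels if you wanted only reagents that bind drug-free cells as they are. Since you want to predict the binding face, train on the corrected positives, reserve "not extracellular" for clones with direct evidence such as a mapped cytoplasmic epitope, and treat all others as unlabeled.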